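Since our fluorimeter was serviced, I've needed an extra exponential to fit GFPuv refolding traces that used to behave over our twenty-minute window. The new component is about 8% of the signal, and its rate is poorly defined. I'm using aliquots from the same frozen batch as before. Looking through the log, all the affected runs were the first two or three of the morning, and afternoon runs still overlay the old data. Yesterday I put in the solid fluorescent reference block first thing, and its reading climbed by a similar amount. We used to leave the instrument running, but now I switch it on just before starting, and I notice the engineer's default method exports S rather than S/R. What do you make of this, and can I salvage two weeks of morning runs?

Your extra phase is almost certainly lamp warm-up. The reference block cannot refold, yet it climbs by a similar amount, and exporting S removes the reference correction that would normally cancel changes in lamp output. A slow drift over twenty minutes readily passes for a poorly defined exponential.

There is a good chance you can salvage the runs. I would try these in order:

- Check the original instrument files for R, which may have been saved even though only S was exported. If it is there, calculate S/R point by point, subtract the corresponding blank and refit with your old model.
- If R is missing, record the block from a cold start on three mornings at your usual wavelengths and slits. If the curves agree, normalise them to their plateau and divide each blank-subtracted trace by the segment matching its time since switch-on. The correction is only as good as your knowledge of that timing.
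- If the timing is unknown or the drift varies, fit your old model multiplied by a linear drift term. Fast rates will probably survive, but the slowest rate and final yield can trade off against the drift, so repeat any runs where those matter.

Accept a correction if the traces overlay the afternoon data and the old model leaves patternless residuals. Keep the raw files and note which runs were corrected. Avoid simply fitting the extra exponential and discarding it, because it can absorb part of a real slow phase.

Tomorrow, record S and R separately on the block from switch-on. If both climb while S/R stays flat, you have confirmed the cause and the fix together. If S/R also drifts, the detector or electronics are probably warming too, and you should use the block correction.

From now on, save your own method with S, R and S/R, and allow 30 to 60 minutes of warm-up, starting once the block reading is steady.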